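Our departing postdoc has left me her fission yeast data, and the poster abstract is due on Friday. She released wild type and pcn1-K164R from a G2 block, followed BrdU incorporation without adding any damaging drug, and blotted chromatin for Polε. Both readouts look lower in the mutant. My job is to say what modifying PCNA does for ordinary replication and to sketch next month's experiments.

A rushed abstract would credit modification with two defects that probably come from a weakened clamp. Cells lacking the ubiquitin ligase Rad18 replicate at nearly normal bulk speed, and bound Polε holds up without Rad18 or the SUMO ligase Pli1. Even “suggests a role” goes too far. On Friday I'll write, “K164R impairs replication and is probably hypomorphic.”

Not every lab agrees, so next month I'll test rad18Δ, pli1Δ and rad18Δ K164R alongside her strains, timing entry and progression separately. Ubiquitylation gets credit only for phenotypes common to rad18Δ and K164R that don't worsen in the double.

Then I'll sequence BrdU pull-downs from rad18Δ and wild-type time courses. Per 300 bp bin, I need depth-normalised counts over unreplicated input, times G, over that bin's fully replicated value. G is the fraction of the final dot-blot signal. Cumulative normal fits against G, read at 0.25, 0.5 and 0.75, should reveal any lag in late regions between origins. I'll seek support from reduced loaded PCNA in late S phase and increased S1-sensitive gaps.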